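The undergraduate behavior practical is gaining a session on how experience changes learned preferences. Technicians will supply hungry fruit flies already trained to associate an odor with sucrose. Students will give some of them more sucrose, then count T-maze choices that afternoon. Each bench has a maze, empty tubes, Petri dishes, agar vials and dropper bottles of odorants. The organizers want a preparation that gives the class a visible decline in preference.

1. Issue sucrose-paper-lined agar vials matching the flies' starvation housing. Feeding in the maze is simpler to organize, but usually leaves the preference unchanged. Dishes would need validating against vials, because nobody knows which feature matters.
2. Lock away the odorants until testing. Sugar accompanied by even a new odor can spare the memory.
3. Three hours after training, allow five minutes in these vials, with plain-paper vials run simultaneously to control for handling. Two to ten minutes is acceptable, so slow students need not restart.
4. Move the flies to sugar-free agar to keep them hungry, and test six hours after training.
5. Compute (rewarded choices − other choices)/total, and average reciprocal sets to remove odor bias. Pool at least ten pairs per condition, since single scores are noisy.
6. Have demonstrators check satiety using five minutes of ordinary food, and sucrose three hours before training. Neither should depress scores.
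7. Rehearse before term, as the evidence base is narrow. Tell students that weaker approach does not prove that the memory is gone.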